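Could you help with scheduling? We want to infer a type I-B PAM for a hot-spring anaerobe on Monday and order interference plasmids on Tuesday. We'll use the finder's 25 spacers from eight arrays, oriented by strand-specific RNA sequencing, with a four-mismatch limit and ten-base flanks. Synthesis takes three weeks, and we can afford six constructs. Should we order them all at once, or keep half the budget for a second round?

Reversed arrays would be the usual worry, but your transcription data settle direction.

What your order does depend on is where the software drew its dividing lines, given only about four repeats per array. A consensus built on so little can come out short, probably because the outermost copies have often diverged. The omitted sequence then rides along on every extracted segment. All eight arrays could agree and still be wrong.

Each surplus base costs about 0.75 mismatches, so eight would put most true targets beyond your limit. At the 5′ end they would also bury the PAM within the alignment, leaving you to choose candidates from unrelated upstream DNA. Both rounds could be spent on the wrong motifs, and an active system might look dead.

Reserve Monday morning for comparing the spacers. Within each repeat family, stack the distinct ones by each end and calculate the commonest base's frequency in every column. If several terminal columns are almost uniform, transfer them to the adjoining repeat, up to the point where uniformity collapses. Extend the outermost repeat equally, even if it diverges there, and confirm that the internal repeats agree. Then search. Order everything together if several independent spacers support a motif directly beside the protospacer's 5′ end. If mismatches bunch at one end, hold the order and revisit that boundary.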